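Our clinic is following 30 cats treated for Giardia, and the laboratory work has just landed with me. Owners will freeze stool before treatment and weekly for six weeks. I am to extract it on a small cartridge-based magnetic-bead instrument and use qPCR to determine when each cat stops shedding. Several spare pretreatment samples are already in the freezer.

A negative week has to mean that shedding fell. Yet bead extracts made straight from cat stool can nearly all suppress PCR, so a dwindling infection could look cured. Comparing each cat with itself will not rescue a signal pushed below detection.

I therefore want every time point defatted before it reaches a cartridge. In the hood, 100 mg of mixed stool gets 1 mL of 2:1 chloroform:methanol in a tube that tolerates chloroform. I shake for 30 seconds, vortex for 10, and centrifuge at 2,000 rpm for 5 minutes. I draw off both liquids, sparing any interface solids, and dry everything retained at 40°C for 10 minutes or longer. That residue is my kit input. DNA should largely remain in it, and I hope to recover around three to four cycles.

Neither my instrument nor frozen stool is established for this, and freezing ruptures trophozoites. I will split the spare positives and proceed only if washed halves amplify no later and delay spiked control DNA less. Any negative whose spike trails same-run water by more than a cycle gets diluted and retested.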